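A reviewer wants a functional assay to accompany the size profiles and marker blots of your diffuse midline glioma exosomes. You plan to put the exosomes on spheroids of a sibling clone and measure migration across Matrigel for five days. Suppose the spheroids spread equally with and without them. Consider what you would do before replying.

**1. Can you report the exosomes as inactive?**

No. In this system, sibling exosomes leave untreated migration detectably no different, yet partly restore migration slowed by the exosome-release inhibitor GW4869.

**2. Which experiment belongs in the revision?**

Run vehicle, vehicle plus exosomes, GW4869, and GW4869 plus exosomes together, at a drug dose that reduces release and preserves viability. Compare the last two groups.

**3. What would incomplete recovery let you claim?**

It would demonstrate activity under inhibition, without showing that exosomes drive untreated migration. Write that the preparation supports migration in GW4869-treated cells.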